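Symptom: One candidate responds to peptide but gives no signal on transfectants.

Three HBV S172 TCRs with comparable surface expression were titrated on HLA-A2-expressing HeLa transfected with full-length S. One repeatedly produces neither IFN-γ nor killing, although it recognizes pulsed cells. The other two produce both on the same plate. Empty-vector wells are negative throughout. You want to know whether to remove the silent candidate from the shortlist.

This pattern arises when a receptor detects abundant added peptide but misses what cells display through natural processing. A target can be at fault when every TCR against an epitope fails on it, which calls for more antigen and another cell background. Here, two S172 receptors respond specifically to the same transfectants, so presentation of that epitope is established and the negative result stands. Remove the silent candidate without screening further lines. Rank the remaining pair by function, and confirm them on infected liver cells carrying HLA-A2.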